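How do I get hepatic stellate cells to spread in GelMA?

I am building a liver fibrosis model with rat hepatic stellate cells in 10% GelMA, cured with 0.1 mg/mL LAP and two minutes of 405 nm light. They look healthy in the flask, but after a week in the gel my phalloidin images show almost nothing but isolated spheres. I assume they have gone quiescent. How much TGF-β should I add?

Best answer: Most people would reach for TGF-β, but it cannot help if those spheres are dying. Do a live/dead stain first. Illuminated LAP makes the radicals that set your gel, and these probably explain why even mild curing can kill pancreatic stellate cells. Yours may be similarly fragile.

If you see much death, expose cells without gel to LAP, light, both or neither. Damage only with both points to the photochemistry.

To protect them, give them 5 mM N-acetylcysteine (NAC), from a pH 7 stock, in medium for two hours at 37 °C just before harvest. NAC scavenges radicals and supplies cysteine for glutathione. Wash three times with PBS, detach, embed and cure promptly, then use ordinary medium. Keep NAC out of the gel mixture, where it can hinder setting, and do not assume that a higher concentration protects better.

Expect only a partial rescue. This approach comes from pancreatic cells, so cast your liver cells with and without pretreatment, and look for better survival and connected, branching cells at day 7 before considering TGF-β.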